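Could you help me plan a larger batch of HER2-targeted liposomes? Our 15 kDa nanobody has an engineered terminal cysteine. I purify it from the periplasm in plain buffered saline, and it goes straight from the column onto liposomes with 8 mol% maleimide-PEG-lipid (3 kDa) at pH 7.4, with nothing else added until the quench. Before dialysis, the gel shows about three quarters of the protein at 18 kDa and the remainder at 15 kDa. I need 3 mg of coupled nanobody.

You can scale up the procedure you have. The hazard with nanobodies on such a maleimide-rich surface arises when a strong TCEP treatment opens the internal disulfide, exposing two additional thiols and giving a heavy product with several anchors. Your protein reaches the liposomes without any reduction step, so that cause is absent. Its shift of 3 kDa matches one lipid, as intended.

1. Divide the target by your coupling efficiency. You need 3 mg / 0.75 = 4 mg of nanobody, plus an allowance for handling losses.
2. Increase the liposomes in proportion, retaining the 8 mol% formulation and your present concentrations. Use the protein promptly, since free cysteines oxidize on standing.
3. Keep your incubation schedule. Two hours at room temperature followed by a night at 4 °C is suitable.
4. Quench with 100-fold cysteine over maleimide, save a gel sample to confirm the yield, and dialyze the rest.
5. Confirm that the batch binds HER2-positive cells more than HER2-negative cells, and that free nanobody blocks this binding.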